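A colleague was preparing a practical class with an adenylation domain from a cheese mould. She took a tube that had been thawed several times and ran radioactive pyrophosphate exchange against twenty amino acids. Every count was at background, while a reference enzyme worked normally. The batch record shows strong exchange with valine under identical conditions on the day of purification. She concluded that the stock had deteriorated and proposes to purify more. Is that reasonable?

Her conclusion is sound, and she should make fresh protein.

A flat exchange profile deserves caution when a domain has never given a signal. Radioactivity reaches ATP through the reverse of adenylation, so an enzyme whose reaction is effectively irreversible may be functional yet invisible. Such a domain should be rescreened with hydroxylamine, which captures the product of the forward step, before anyone blames its folding or the choice of amino acids.

The batch record excludes that explanation here. This very protein exchanged with valine under the same conditions, so its reaction reverses and the panel contains a substrate. The working reference enzyme also argues against failed shared reagents. Damage during storage is the natural reading, and overnight trapping is unnecessary.

She should express the same construct and freeze it in single-use portions. To check the batch, she can incubate 5 µM enzyme with 5 mM fresh valine, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris, pH 8, for two hours at 25 °C. Charcoal-bound counts should clearly exceed those of a tube without valine.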